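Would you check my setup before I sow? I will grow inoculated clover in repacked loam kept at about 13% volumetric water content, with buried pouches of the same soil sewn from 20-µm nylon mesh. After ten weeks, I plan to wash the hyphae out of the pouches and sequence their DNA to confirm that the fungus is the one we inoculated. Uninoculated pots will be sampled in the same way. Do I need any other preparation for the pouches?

Your pouches only supply hyphae for identification, and that settles it. Mesh like yours does impede water flow in drying loam, unlike in quartz sand at 11–12%. This matters when pouch drying is read as a fungal benefit, because hyphae may only be restoring flow that undivided soil allows. Such work needs calibration with and without mesh.

You are drawing no conclusion about water uptake, and a wetter pouch won't change the inoculant's identity. Go ahead without hydraulic calibration: check the seams for root entry, collect the hyphae, and sequence them as planned.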